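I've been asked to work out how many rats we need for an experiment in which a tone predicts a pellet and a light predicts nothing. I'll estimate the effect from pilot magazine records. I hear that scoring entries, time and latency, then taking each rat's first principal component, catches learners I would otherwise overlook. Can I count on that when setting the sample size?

Yes, it catches them. Identically trained rats discriminate in different magazine measures, so any one alone can miss learners, and the component recovers such animals. I get it by z-scoring trial-level entries, percent time and cue duration minus latency within each rat, then running that rat's own principal component analysis.

I can't count on needing fewer rats, though. It doesn't always outperform the best raw measure, and its false-positive control hasn't been established. Calling any group difference a deficit would also take an independent learning test. I'll size the study for all three raw measures, report them together and keep the component supplementary.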